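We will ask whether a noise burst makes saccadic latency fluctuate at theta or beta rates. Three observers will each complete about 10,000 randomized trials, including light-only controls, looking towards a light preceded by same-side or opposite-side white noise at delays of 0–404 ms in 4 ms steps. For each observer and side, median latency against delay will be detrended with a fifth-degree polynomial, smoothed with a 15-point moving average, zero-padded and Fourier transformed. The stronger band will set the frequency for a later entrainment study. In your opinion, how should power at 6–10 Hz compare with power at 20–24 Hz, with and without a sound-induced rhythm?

Let's start with no rhythm at all. We have 102 delays, each with a median from a few dozen trials, so we get a smooth trend plus independent noise. That noise has about equal power at theta and beta, but our spectrum measures whatever survives the processing.

The moving average spans 60 ms, which makes it a low-pass filter with its first null at 16.7 Hz. It passes about 44% of the power at 8 Hz and only about 4% at 22 Hz. We have therefore built in a tenfold advantage for theta.

Next, a fifth-degree polynomial fitted over 0.4 seconds removes most variation below roughly 5 Hz and a little of the theta. With one step cutting from below and the other from above, flat noise becomes a hump near 6–8 Hz. Every observer and side goes through the same filter, so their agreement would be no reassurance. Zero-padding makes the hump look smooth, but our resolution remains about 2.5 Hz.

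Could real beta overcome this? It would need roughly three times the amplitude of the theta fluctuations just to draw level, which is a lot to ask of a subtle latency modulation. The light-only trials give us baseline latency, but reveal this bias only if we assign them dummy delays and process them identically.

So we should expect 6–10 Hz power to exceed 20–24 Hz power by roughly seven to ten times on average with no rhythm. Real theta would widen the gap, while modest real beta would narrow it and probably still lose. We should not choose the entrainment frequency this way. Instead, we should drop the smoothing, shuffle trial residuals across delays around the fitted trend, and rerun the whole analysis to get a null spectrum. We then choose a band only if it exceeds its own null, corrected for the frequencies searched.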